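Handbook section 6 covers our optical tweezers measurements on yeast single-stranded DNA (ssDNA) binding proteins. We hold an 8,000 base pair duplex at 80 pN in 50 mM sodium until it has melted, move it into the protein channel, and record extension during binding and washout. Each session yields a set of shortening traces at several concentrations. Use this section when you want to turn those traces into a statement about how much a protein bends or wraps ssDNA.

1. Fit bare ssDNA in your buffer to the extensible freely jointed chain, x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Typical values are contour length L = 0.565 nm/nt, persistence length p = 0.72 nm and stretch modulus S = 800 pN, with kT = 4.11 pN·nm. This tells you how length depends on tension alone.

2. Calculate x(F) − x(F/2). The melted complement usually remains attached but slack, and a protein that couples it to the taut strand halves the tension in that strand. At 80 pN, this gives about 0.05 nm/nt, or 400 nm on our construct, without any compaction.

3. Compare your shortening with that figure. A match makes coupling the leading explanation, and a smaller signal may be partial coupling. Convert neither into length wrapped per protein.

4. Repeat on a true single strand at the same force in the same buffer. Attach both beads to one strand, digest the other with exonuclease, and check the bare tether against the model. This is the deciding measurement, because there is no partner to share the load.

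5. Check occupancy, since sparse binding also gives small signals. Take koff from washout and kon = (kobs − koff)/c from the observed binding rate at concentration c. Occupancy is c/(c + koff/kon). If it is high and most shortening has vanished, that shortening needed the second strand. An oligomerization-deficient mutant helps with irreversible binding and tests whether coupling needs oligomers.

6. Infer conformation from the single strand at several forces, because tension suppresses compaction. To separate L from p, equilibrate at high force and fit a rapid release. Below about 10 pN, allow for lengthening as protein disrupts secondary structure.

Melted duplex can still serve for kinetics, but matching rates do not validate amplitudes. Coupling is an inference, and some proteins may not bridge strands. The calculation does not apply if the complement has left, both strands start taut, or the DNA becomes base-paired S-DNA, which higher salt favors.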